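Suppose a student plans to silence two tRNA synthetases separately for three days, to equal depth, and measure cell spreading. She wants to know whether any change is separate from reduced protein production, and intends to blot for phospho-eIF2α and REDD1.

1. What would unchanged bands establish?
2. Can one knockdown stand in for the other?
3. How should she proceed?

1. They would not establish normal translation. Both markers look normal in U2OS cells depleted of glutaminyl-tRNA synthetase despite roughly 70% less synthesis, perhaps because GCN2 stays inactive and REDD1 turnover adapts.

2. It cannot. Equally deep leucyl-tRNA synthetase depletion spares synthesis in those cells.

3. She should pulse-label each knockdown with [³⁵S]methionine/cysteine on day three, comparing normalized, background-subtracted incorporation with non-targeting controls. Wherever it falls, she should test whether equally deep, equally prolonged translation inhibition reproduces the spreading change.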